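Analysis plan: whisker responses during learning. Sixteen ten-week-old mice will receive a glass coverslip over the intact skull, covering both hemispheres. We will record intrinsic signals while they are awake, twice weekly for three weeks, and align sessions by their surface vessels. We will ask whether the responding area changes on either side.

Cyanoacrylate or Metabond-like methacrylate coverslipped as one wet layer leaves permanent blind patches, which would truncate response maps. We will therefore use the optical adhesive NOA61, removing all bubbles under magnification before UV curing with the eyes shielded. It leaves fewer patches and reveals more vessels. Whether curing on demand explains this, or thin coats of conventional adhesive would match it, is unsettled. Because laboratories' results vary, we will first compare obscured area against our current method on surplus cadavers, scored blind. NOA61 will be the default unless ours proves clearer.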